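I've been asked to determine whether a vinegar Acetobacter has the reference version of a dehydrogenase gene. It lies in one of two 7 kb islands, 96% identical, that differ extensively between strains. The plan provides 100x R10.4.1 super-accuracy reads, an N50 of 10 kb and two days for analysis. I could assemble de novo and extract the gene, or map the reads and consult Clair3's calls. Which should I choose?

The second route would infer sameness from a lack of reported differences, in a sequence with a close double. Repetition alone is usually manageable, as is heavy variation. Together they can make a read fit its double's reference better than its own. The resulting pileup is a blend, and a caller allowed only one allele may decline to report a perfectly real one.

If the second island contributes enough reference bases over my gene, I could announce the reference version when the enzyme is actually altered. Depth could remain near 100x as the islands exchange reads. The N50 ought to help, but it doesn't tell me how many reads cross this particular island.

I'll assemble, since no calls at normal depth would leave this gene unresolved. I need both islands represented separately, each joined to its unique neighbours. I'll count the reads that extend well into those neighbours, ideally on both sides, and check that their base counts are as clean as in single-copy DNA. Lingering mixtures would send me looking for a third copy or a second strain. I'll also run Medaka with the matching model, as it may recover what Clair3 omits, though the evidence is narrow. I'll write "identical" only if the anchored consensus matches the reference, and "unresolved" if I can't obtain one.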